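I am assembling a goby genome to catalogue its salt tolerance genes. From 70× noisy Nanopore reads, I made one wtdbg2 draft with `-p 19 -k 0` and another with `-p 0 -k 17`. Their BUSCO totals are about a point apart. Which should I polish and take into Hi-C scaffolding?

Most people would keep the higher scorer, but near-equal totals can conceal different genes. Your homopolymer-compressed and ordinary seeds can yield drafts that fill each other's gaps. List the BUSCO identifiers complete only in the lower scorer, and align the drafts to find breaks it spans. If it adds genes or joins, run quickmerge with the more complete draft as query. Support for this is limited, so accept the result only if it beats both equally polished inputs in completeness and contiguity, without inflated size or duplication.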